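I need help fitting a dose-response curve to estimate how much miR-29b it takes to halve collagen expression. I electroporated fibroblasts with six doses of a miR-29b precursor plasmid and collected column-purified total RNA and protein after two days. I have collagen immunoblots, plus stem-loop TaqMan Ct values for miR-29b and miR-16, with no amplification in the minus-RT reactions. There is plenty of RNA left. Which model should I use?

A four-parameter logistic is a reasonable start, but secure the horizontal axis first. Your assay may count leftover plasmid as miR-29b, and that contribution would grow with dose, making the microRNA seem less potent. Minus-RT reactions largely miss it because the DNA signal is itself mostly RT-dependent.

At every dose, digest 5 µg RNA using 4 units of RNase-free DNase I, 40 units of RNase inhibitor and 2 µL of 10× buffer in 20 µL. Carry a DNase-free duplicate alongside. Allow an hour at 37°C, bring EDTA to 5 mM, and stop with 10 minutes at 75°C. Cool on ice, recheck concentrations, and put 10 ng into each 15 µL reverse transcription. Include plasmid by itself under both conditions to establish that the assay sees it and the enzyme eliminates it.

With ΔCt = Ct(miR-29b) − Ct(miR-16), the excess at each dose is roughly 2^(ΔCt digested − ΔCt duplicate)-fold. Do not assume one factor fits all doses. Fit collagen against −ΔCt from the digested series, and read off where it reaches half the control level.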